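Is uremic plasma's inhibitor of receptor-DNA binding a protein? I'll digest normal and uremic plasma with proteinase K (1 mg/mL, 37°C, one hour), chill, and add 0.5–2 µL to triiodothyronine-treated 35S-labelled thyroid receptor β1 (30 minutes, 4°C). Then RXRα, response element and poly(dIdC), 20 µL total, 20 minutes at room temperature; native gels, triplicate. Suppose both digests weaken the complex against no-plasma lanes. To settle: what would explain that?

The complex needs intact thyroid receptor and RXRα, so anything proteolytic that arrives with the plasma matters. Endogenous proteases in uremic plasma are one candidate, but they would have to destroy much of the receptor during short, cool incubations despite plasma's abundant antiproteases. They would also not readily explain why the normal digest inhibits too.

The proteinase K is a much larger concern, because nothing removes or inactivates it. Chilling only slows it. Adding 0.5–2 µL of digest to a 20 µL reaction leaves 25–100 µg/mL, an ordinary working concentration for deliberately digesting proteins, against trace amounts of receptor. Plasma is unlikely to neutralise it: the digest contains roughly 35 µM enzyme against a few micromolar α2-macroglobulin, and proteinase K degrades many other inhibitors. Residual plasma protein will compete as substrate, but is unlikely to protect the receptors through 30 minutes in the cold and 20 minutes at room temperature.

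The likeliest explanation is therefore that carried-over proteinase K digests the labelled receptor and RXRα in both sets of lanes. The result would not show that the uremic inhibitor resists proteolysis, and leaves open whether it is a protein. A plasma-free proteinase K digest, handled identically, should also weaken the complex, and SDS-PAGE should show loss of full-length 35S receptor. The experiment should be repeated with the digestion stopped by PMSF or AEBSF, confirming that the stopped enzyme alone spares the complex and that undigested uremic plasma given the same treatment still inhibits.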